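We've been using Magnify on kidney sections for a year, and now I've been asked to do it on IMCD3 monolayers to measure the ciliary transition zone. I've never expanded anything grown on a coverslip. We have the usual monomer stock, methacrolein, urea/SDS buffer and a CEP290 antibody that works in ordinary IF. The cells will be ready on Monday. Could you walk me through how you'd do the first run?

Adapt your kidney workflow, since standard Magnify can leave basal bodies underexpanded. Serum starve confluent cells for 24 to 48 hours, starting this weekend if possible. Use the fixation your CEP290 antibody likes, and include ten minutes in cold methanol, which often helps basal bodies expand.

Anchor separately in 0.1% methacrolein for 7 to 10 minutes at 37 °C, then wash promptly in PBS, as longer anchoring restricts centriole expansion.

Remake your monomer with 12% DMAA and 0.0001% bisacrylamide. Add 0.15% each of TEMED and APS, invert each coverslip onto it between spacers, and gel for an hour at 37 °C. Measure the gel, notch it for orientation, and denature for about six hours at 80 °C.

Wash thoroughly, then stain overnight for acetylated tubulin and CEP290 at twice your IF concentration. Add secondaries, expand, remeasure and image cells down. Corrected basal body widths should be around 200 nm. Urea/SDS can leave them slightly small, and transition zones may differ, so check both against published widths. Save spare gel, since CEP290 may need a different antibody after denaturation.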